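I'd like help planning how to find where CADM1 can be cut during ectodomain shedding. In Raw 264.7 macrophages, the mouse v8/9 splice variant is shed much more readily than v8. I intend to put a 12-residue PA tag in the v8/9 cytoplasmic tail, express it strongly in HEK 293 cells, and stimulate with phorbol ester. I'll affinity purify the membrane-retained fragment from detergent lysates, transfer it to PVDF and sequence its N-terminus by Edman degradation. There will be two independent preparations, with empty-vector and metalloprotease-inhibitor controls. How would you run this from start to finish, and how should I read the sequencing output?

The first consideration is whether HEK 293 cells are a fair substitute for macrophages. They have ADAM17 and ADAM10, respond to phorbol ester, and will present the same mouse stalk sequence. Differences in O-glycosylation or protease balance could change efficiency or favour a neighbouring bond, but are unlikely to create a wholly unrelated cleavage region. Since the aim is to find where CADM1 can be cut, the substitution is reasonable, and a small v8 versus v8/9 blot would confirm selectivity.

Yield is the more practical concern, because gamma-secretase can consume the stub and Edman sequencing needs roughly several picomoles. Strong expression, adequate scale and an inhibitor such as DAPT should supply that.

The work can therefore proceed as planned. After a pilot confirms a phorbol-induced, metalloprotease-dependent fragment of roughly 10–15 kDa, transfect about ten to twenty 15-cm dishes, adjusting to the pilot yield. Pretreat with DAPT and stimulate with about 100–200 nM PMA for 30–60 minutes. Lyse cold in 1% Triton with protease inhibitors, including a metalloprotease inhibitor, and avoid urea. Capture on NZ-1 anti-PA resin, wash, and elute with PA peptide. Separate on a Tricine gel, transfer to 0.2-µm PVDF in glycine-free CAPS buffer, and stain with Coomassie. Excise the band that is absent with empty vector and suppressed by the metalloprotease inhibitor, then run about ten cycles.

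Align the calls to the v8/9 stalk. The first residue is P1′, so cleavage lies immediately before it, and five or six consecutive matches in both preparations should locate the bond. Overlapping sequences indicate multiple starts, with yields only approximately reflecting their use. Isolated blanks at threonine or serine may reflect glycosylation, while a wholly blank run suggests too little material or a blocked terminus. The result identifies a cleavage site in HEK 293 cells, whose use in macrophages can then be tested by mutation.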